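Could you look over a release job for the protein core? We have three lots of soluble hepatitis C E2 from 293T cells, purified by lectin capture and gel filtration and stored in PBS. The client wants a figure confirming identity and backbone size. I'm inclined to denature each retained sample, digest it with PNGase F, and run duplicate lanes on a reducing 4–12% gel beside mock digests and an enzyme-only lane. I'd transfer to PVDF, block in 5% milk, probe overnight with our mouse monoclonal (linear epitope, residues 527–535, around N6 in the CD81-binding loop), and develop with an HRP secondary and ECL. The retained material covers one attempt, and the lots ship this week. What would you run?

The main risk is what the digest does to your epitope. PNGase F converts each glycosylated asparagine to aspartate as it removes the sugar, and N6, at residue 532, lies within the sequence your antibody reads. Wherever that site was occupied, the product will carry a new negative charge in the epitope. The antibody might tolerate this, or even bind better without the glycan, and I can't tell which from the mapping alone. If it doesn't, you would see good mock lanes and blank digests, with no backbone size and no sample left. A faint band could also represent only the minority of molecules never glycosylated there.

A total protein stain would be an uncertain fallback. Depending on your construct, stripped E2 should run in the low to upper 30s of kilodaltons, close to PNGase F itself. The enzyme-only lane would reveal that overlap without resolving it, although it does cover antibody cross-reactivity.

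The other steps look sound. Denaturation should expose the glycans, provided the usual NP-40 goes in before the enzyme, and reduction should resolve disulfide-linked aggregates without harming a linear epitope. PVDF retains proteins of this size well, and milk would be a concern for lectin detection but is fine here.

I'd run your digests and gel, arranging the duplicates as two complete sets, each with a ladder, mocks and an enzyme-only lane, and cut the membrane between them. Probe one half with your monoclonal. Probe the other with an antibody that doesn't depend on a glycosylation site, using anti-tag if the construct retains a tag or a blot-validated E2 polyclonal otherwise, and have it in hand before you thaw anything. Your monoclonal then establishes identity in the mock lanes, and the second half should give backbone size whatever happens at N6.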